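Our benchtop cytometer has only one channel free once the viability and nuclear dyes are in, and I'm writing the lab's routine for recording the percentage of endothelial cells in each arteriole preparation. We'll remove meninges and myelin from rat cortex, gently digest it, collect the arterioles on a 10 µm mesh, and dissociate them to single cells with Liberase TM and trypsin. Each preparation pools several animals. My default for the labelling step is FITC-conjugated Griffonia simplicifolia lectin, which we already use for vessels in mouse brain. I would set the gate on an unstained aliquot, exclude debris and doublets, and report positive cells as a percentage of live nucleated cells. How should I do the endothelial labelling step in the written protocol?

The reported percentage is meaningful if the label marks endothelial cells after digestion and leaves the other live nucleated cells negative. The dyes and gates deal with dead cells, erythrocytes, debris and doublets. Pooling animals hides individual variation, but the stated unit is the preparation. Dissociation may favour some cell types, which is acceptable for a routine figure describing the recovered cells.

The lectin's specificity has less support, because it rests on its use for vessels in mouse brain. In tissue, shape helps identify a vessel, whereas a cytometer sees only brightness. Griffonia lectin, through its B subunits, binds terminal alpha-galactose, which is also present on rat microglia and macrophages. Indeed, isolectin B4 is a standard microglial stain in rat.

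Would those cells reach the tube? Removing meninges eliminates one source, and the mesh should lose many free cells. However, perivascular macrophages lie along the arteriole wall, and microglia can remain in attached tissue. Both could be retained and then released as live, nucleated singlets. Their share is unmeasured and could vary with the cleanliness of each preparation, so a dirtier preparation could appear just as rich in endothelium. An unstained aliquot cannot reveal this real binding, and there is no spare channel to exclude myeloid cells.

The one channel therefore needs a more selective marker. CD31 is much better suited, since endothelium is generally far brighter than any positive leukocytes. Its main risk here is loss of the epitope during digestion, particularly with trypsin.

I would write the step with a titrated, directly conjugated anti-rat CD31 antibody in place of the lectin, gating the distinct bright population against a control containing both dyes but no antibody. Before adopting it, confirm once that this population survives the full digestion by comparing it with an aliquot dissociated without trypsin.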